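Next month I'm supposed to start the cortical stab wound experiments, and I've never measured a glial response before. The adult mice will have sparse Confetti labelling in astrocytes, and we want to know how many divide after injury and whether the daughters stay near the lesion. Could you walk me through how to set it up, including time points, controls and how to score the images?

Combine Confetti with cumulative EdU, because same-colour neighbours alone don't prove division. Expect a minority of nearby astrocytes to divide, usually once, with daughters staying close together.

- Give tamoxifen now, leaving two to three weeks for washout. Check one brain for well-separated cells.

- Under approved anaesthesia and analgesia, make a stereotaxic cut about 1 mm long and 0.6 mm deep in somatosensory cortex, sparing white matter. Practise on cadavers first.

- Give EdU daily (about 25 to 50 mg/kg intraperitoneally) on days 1 to 7, or until harvest. Collect at days 3, 7 and 28 for onset, accumulated division and final position, starting with five mice each.

- Include uninjured mice given identical tamoxifen and EdU. The opposite hemisphere is a useful second control, but craniotomy itself activates glia.

- Image serial 50 µm sections as z-stacks. Score Confetti cells with astrocyte morphology and EdU-positive nuclei, confirming identity with Sox9 on a subset, since many dividing cells will be microglia or oligodendrocyte precursors.

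For each mouse, report the EdU-positive fraction in 100 µm bins from the wound. Call same-colour, EdU-positive neighbours probable sisters, counting each pair as one dividing founder, and compare their spacing and lesion distance between days 7 and 28.

Test EdU detection beforehand, as the copper can quench fluorescent proteins. Imaging Confetti first avoids that.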